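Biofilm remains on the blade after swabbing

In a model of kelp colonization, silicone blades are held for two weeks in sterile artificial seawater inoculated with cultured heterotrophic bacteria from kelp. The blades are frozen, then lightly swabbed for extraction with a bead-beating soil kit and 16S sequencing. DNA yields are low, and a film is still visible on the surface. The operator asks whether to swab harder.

Yes, swab more firmly. Rubbing causes trouble on real seaweed, where it ruptures host cells and adds chloroplast DNA to the library. That is when a detergent–enzyme wash, a slow clearing spin and bead-free extraction are worth the effort. These blades are silicone and carry only cultured bacteria, so there are no chloroplasts to release. Scrub a fixed area with a moistened sterile swab until the film lifts, and keep using the soil kit. Handle every blade alike, and process an unused swab as a blank.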